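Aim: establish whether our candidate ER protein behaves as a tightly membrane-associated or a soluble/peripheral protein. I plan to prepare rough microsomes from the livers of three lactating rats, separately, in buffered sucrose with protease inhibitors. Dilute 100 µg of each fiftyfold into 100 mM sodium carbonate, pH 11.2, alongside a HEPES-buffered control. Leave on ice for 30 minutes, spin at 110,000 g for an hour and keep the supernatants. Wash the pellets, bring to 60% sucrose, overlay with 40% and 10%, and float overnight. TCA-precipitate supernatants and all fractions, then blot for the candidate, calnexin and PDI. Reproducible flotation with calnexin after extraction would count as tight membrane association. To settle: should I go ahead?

Carbonate extraction depends on the pH staying high after the sample goes in. A fiftyfold dilution leaves roughly 0.2 to 1 mM of a typical microsome buffer against 100 mM carbonate, so neutralisation should be slight. Sucrose falls to around 5 mM, too little to hinder pelleting. Thirty minutes should open the vesicles and release luminal and most peripheral proteins, and PDI will show whether it has. An hour at 110,000 g should then collect the membrane sheets.

The closer comparison is between membrane and gradient densities. Your 40% layer is roughly 1.15 to 1.18 g/mL, depending on how the percentage is defined. Ribosome-covered microsomes can be around 1.2 g/mL or more, so some of the HEPES control may remain near the load. Carbonate removes ribosomes and much of the protein, so the extracted membranes should rise further. Because you collect every fraction and judge against calnexin after extraction, different band positions should not mislead you. Flotation also addresses the risk that alkali aggregates your candidate, since lipid-free protein, at roughly 1.3 g/mL or more, should stay low.

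Recovery is another possible limit, as TCA becomes less dependable at a few micrograms per millilitre. Assuming a stock of roughly 5 to 10 mg/mL, however, your extraction volume is only 0.5 to 1 mL. The supernatant and main membrane band should each contain tens of micrograms, and PDI and calnexin would reveal serious losses from either.

Liver microsomes also contain nascent lipoproteins that could carry a luminal protein upward. Once released, these should mostly stay in the first supernatant or be removed in the wash.

I would go ahead as planned. I am fairly confident that the risk of misclassification is low, and your wording of tight membrane association is appropriate, since carbonate resistance alone does not establish a transmembrane segment.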